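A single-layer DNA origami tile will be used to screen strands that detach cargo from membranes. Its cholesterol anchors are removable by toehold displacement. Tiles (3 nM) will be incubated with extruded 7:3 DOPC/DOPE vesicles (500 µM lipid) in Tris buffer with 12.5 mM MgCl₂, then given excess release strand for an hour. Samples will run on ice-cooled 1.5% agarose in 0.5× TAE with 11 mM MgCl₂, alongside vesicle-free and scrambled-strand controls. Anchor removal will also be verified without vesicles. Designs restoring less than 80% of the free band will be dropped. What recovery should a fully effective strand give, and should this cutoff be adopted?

The 12.5 mM magnesium keeps the origami folded, but it also associates with lipid phosphates and can hold DNA against zwitterionic membranes, although results with origami differ between labs. A single-layer tile offers a broad, flexible face on which many weak contacts can add up, and no monovalent salt is listed to compete with them. Fluid DOPC/DOPE should bind less strongly than a gel-phase membrane, so I cannot say how much will stick. Still, a tile could lose every anchor and remain on its vesicle.

The lipid supplies roughly ten times the area needed to seat all the tiles, so limited space will not force them off. Nor can I count on electrophoresis to do it, because the running buffer contains 11 mM magnesium and maintains much the same attraction. Adsorbed tiles could stay in the well or smear, and either would be scored as failed release.

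Cholesterol can also aggregate tiles, and the membrane may obstruct the toehold. Aggregation should be visible in the vesicle-free lane, while poor toehold access is a real shortcoming that the screen ought to detect. Heating during the run is addressed by the ice cooling.

None of the controls isolates adsorption, however. The scrambled strand leaves the anchors attached, so retention is expected there anyway. The vesicle-free samples establish that displacement works and that the tile migrates, with no membrane present to hold it. A perfect strand could therefore give nearly complete recovery or far less than 80%, and these facts do not fix the number.

I would hold off on the cutoff and first run anchor-free tiles with and without vesicles, using the same incubations and gel. If the free band is essentially undiminished, I would adopt 80% relative to that vesicle-containing reference. If it is substantially depleted, I would add NaCl, starting around 150 mM, and lower the magnesium in both sample and gel as far as tile integrity allows. Only when that same comparison shows anchor-free tiles running freely would I start dropping designs.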